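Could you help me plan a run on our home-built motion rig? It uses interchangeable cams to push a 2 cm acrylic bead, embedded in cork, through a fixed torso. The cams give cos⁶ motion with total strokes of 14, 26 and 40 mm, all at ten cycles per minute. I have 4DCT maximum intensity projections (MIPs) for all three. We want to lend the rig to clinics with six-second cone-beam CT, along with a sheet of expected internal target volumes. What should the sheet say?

Copying the MIP volumes onto the sheet would fail badly for your largest cam. The bead dwells at exhale, and with a long stroke its other positions contribute too few projections to be outlined. The contour then drops suddenly to nearly the bead's own size.

Halve each stroke to get amplitude A. Calculate V = πd³/6, here 4.2 cc, and check each MIP against V + πd²A/2. Then treat the cams separately.

- For 7 mm amplitude, list the MIP volume, near 8.6 cc. Agreement should hold through 10 mm.
- For 13 mm, leave the entry blank until you have scanned it. The transition is too sharp to interpolate.
- For 20 mm, list about 5 cc, although the bead sweeps nearly 17 cc. From 15 mm upward, the contour stays around 1.2V. Label this entry as an incomplete envelope.

Ask every clinic to threshold at −600 HU, clean up artifacts in one lung window and register on the torso. Each should also take a 60-second scan to confirm the full path, because these cutoffs have not been established across scanner models.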